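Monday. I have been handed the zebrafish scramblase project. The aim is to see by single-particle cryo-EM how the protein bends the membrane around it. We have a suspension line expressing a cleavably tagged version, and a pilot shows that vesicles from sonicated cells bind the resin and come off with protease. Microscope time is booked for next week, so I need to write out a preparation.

The usual route would be to concentrate what comes off the resin and freeze it, but washed resin doesn't guarantee usable images. Leftover protein, protease and membrane scraps probably add noise even when I can't see them individually, and a spin filter would enrich any above its cutoff. I need a sizing column. My vesicles will just run in the void, which suits me, since the small material falls behind. Contrast and spread on the grid could be far better for it.

I'll keep everything at 4 °C, in 50 mM HEPES pH 7.4 with 300 mM KCl.

1. I'll sonicate 20–25 g of cells, about a litre's worth, spin for 15 minutes at 12,000g, filter at 0.8 µm and keep what flows through 10 ml of Q-Sepharose.
2. I'll bind to the affinity resin with 0.5 mM fluorinated fos-choline-8, well under its roughly 3 mM critical micelle concentration, then wash thoroughly and cleave. I'll reserve a little eluate.
3. The rest goes down to 0.5 ml in a 100 kDa regenerated-cellulose filter and gets 2 minutes at 10,000g.
4. Then comes the crucial run, on Superose 6 Increase 10/300 in elution buffer. I'll pool the void, expected at 8.5–9 ml.
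5. I'll reduce that to about 30 µl in a 0.5 ml, 100 kDa filter and carry it on ice directly to the plunger.
6. I'll glow-discharge R1.2/1.3 holey carbon grids for 30 seconds at 15 mA, trying them with and without ultrathin carbon.
7. Each gets 2.5 µl at 100% humidity, a 5 second wait and a blot varied over 2–5 seconds before going into liquid ethane.

These are only working settings, and the evidence for the column is qualitative and from another protein. I'll therefore freeze my reserve at equal vesicle concentration and compare contrast, distribution and 2D classes in similar ice. A huge void peak won't establish that the eluate was clean, because vesicles scatter light. If recovery disappoints, I'll look for tiny vesicles in later fractions.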